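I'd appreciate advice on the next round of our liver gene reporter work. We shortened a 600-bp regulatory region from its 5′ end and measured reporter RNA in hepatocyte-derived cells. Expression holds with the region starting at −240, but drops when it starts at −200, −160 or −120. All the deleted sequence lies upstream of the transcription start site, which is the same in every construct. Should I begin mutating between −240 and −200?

Data like these arise when deletions remove promoter DNA that helps drive transcription. When cuts fall within an RNA, a partly removed structure can disable the remaining element, and you must cut beyond it before trusting a string of failures. Your deletions are never transcribed, so every construct makes the same RNA and none carries such a remnant.

Go ahead with the ordinary interpretation. Use the −240 construct, replace successive blocks of about 10 bp through −200 and slightly beyond, and compare normalized expression with the unmutated version.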